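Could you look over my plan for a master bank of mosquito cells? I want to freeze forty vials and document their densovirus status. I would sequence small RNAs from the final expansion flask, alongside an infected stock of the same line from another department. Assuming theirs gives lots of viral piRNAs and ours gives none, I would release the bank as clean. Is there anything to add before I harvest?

Add a direct RT-PCR test of that final flask, and base the release on it. Two stocks of one line can both be positive for densovirus while one yields abundant viral piRNAs and the other yields no detectable viral small RNAs. This is known in Anopheles gambiae Mos55 cells. How common it is remains uncertain, but it is good reason to check yours, and the other department's cells cannot do that for you. Nor can strong microRNA or transposon piRNA counts, which only vouch for the library.

At harvest, reserve enough total RNA for three aliquots, since you will need to distinguish transcripts from densoviral DNA carried through the extraction. Keep one untreated. Digest 10 µg with DNase I and another 10 µg with RNase A, each for 30 minutes at 37°C. Heat the digests to 65°C, extract with phenol–chloroform and precipitate with isopropanol.

Next, make cDNA with random primers. Amplify two separate viral regions and a host ribosomal protein gene. Include a known positive, a no-template control and a control without reverse transcriptase.

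Check the controls, then check that the viral amplicons agree. A product that persists after DNase and appears only with reverse transcriptase indicates transcripts. One that persists after RNase indicates DNA, which you can also test by PCR on a DNA extract.

Viral sequence integrated in the host genome would amplify too. If that distinction matters to your users, plot any viral reads by position and strand, keeping 18–23 nt and 24–32 nt reads apart. Mainly antisense piRNAs from one limited stretch suggest an integrated fragment. PCR outside that stretch is the first thing to try, though it cannot rule out a full-length insertion.

Give infection status and small RNA response separate lines on the bank record, leaving status undetermined until the RT-PCR is read. Label a confirmed positive as infected, and release the vials as "densovirus not detected" only on a negative test with working controls.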